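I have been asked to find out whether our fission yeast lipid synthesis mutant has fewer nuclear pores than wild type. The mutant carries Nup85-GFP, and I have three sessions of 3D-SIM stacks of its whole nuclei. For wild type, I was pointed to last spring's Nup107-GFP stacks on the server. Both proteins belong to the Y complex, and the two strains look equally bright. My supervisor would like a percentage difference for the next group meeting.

If I divide one set of counts by the other, I change genotype and marker together. Different tagged nucleoporins give reproducibly different counts, even when they are equally bright and share a subcomplex. I could report a deficit in a perfectly normal mutant.

So what I need most is wild type carrying Nup85-GFP, imaged with the mutant in fresh, independent experiments. I will include the old Nup107-GFP strain to measure the offset. Its cause is unknown, and the evidence comes from one species and one pipeline with little replication, so I cannot guess its size or direction.

Then I will work through the stacks.

1. I will select cells at one cell cycle stage, because pore number rises through interphase.
2. I will record the brightest voxel, mask a spheroid 320 nm wide and 625 nm deep around it, and repeat down to 25% of that nucleus's maximum. After checking detections by eye, I will freeze the settings.
3. I will fit a convex hull, dropping up to 10% of spots if that puts a larger fraction on the hull, and divide count by hull area. I must watch for lobed nuclei, which hulls misrepresent.
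4. I will divide each density by the mean of that experiment's Nup85-GFP wild type. These ratios, across replicates, give my supervisor's percentage.
5. For absolute numbers, I will simulate nuclei with our blur and noise and divide counts by the fraction recovered. I expect to miss roughly 10–30% of randomly placed pores at 4–7 per square micrometer, and more if they cluster. Corrected numbers still need the marker's name attached.
6. I will measure background-subtracted nuclear fluorescence per surface area in the unreconstructed images. If it holds steady while spots decline, the pores may be clustering.

To confirm an effect with Nup107-GFP, I would need both genotypes with that tag, and I would compare the two ratios.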